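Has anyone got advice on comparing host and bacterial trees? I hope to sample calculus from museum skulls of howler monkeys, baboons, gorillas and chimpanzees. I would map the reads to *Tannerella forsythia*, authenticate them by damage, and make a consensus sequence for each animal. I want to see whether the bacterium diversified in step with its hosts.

Identify the Tannerella in each animal first. Relatives of *T. serpentiformis* have been mistaken for *T. forsythia* in howler monkeys and in a human, though the known cases are few. Human calculus also holds a closer relative, *Candidatus* Tannerella abscondita. Damage cannot distinguish them, and if your hosts carry different species, a consensus tree could group animals by which species they carry.

Assemble de novo and cluster the genomes at 95% average nucleotide identity with references spanning the genus. Look for clusters that agree with a phylogeny regardless of completeness or contamination, and distrust any resting on a single poor genome.

For every skull, even those with little data, compare mapping to *T. forsythia* alone with mapping that includes both groups of relatives. If many reads relocate and mismatches decline after damage is excluded, map against every species cluster, using your own assemblies and other oral metagenome-assembled genomes. It remains unclear how cleanly this sorts reads, so flag mixed samples.

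Make a separate alignment for each bacterial species, and compare those trees with the host tree.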